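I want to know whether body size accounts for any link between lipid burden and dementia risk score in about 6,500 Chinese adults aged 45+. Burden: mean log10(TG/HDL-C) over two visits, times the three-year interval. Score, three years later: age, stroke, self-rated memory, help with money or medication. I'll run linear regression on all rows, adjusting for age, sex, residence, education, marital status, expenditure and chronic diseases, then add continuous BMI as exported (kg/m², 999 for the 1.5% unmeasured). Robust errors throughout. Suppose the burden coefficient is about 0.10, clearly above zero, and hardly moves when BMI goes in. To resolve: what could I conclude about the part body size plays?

Adjustment by linear regression was built for measured quantities, where numerical distance represents a real difference. The exported BMI column lacks that property, because about 100 people carry a missing-value code that the model will read as 999 kg/m².

The size of the distortion can be estimated. Real BMI, with a mean near 24 and a standard deviation of roughly 4, has a variance of about 16. The code contributes approximately 0.015 × 0.985 × 975², or 14,000. Thus about 99.9% of the column's variance reflects whether someone was measured. Those rows pin the BMI slope near zero, leaving real differences in body size almost entirely unadjusted. Robust errors cannot repair this. The burden coefficient would hardly move even if BMI explained much of the association, a real possibility given the link between adiposity and TG/HDL-C.

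Nothing about the part body size plays can therefore be concluded from the stable coefficient. The 0.10 remains an association adjusted for the other covariates only. Recode 999 as missing, check for other implausible values, and fit both models on the same roughly 6,400 people, or use multiple imputation. Allow BMI a curved relationship, since both low and high values may matter, and bootstrap the change in the burden coefficient. Stability then would suggest that BMI accounts for little of the link. Shrinkage would indicate that it accounts for some, without distinguishing confounding from mediation.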